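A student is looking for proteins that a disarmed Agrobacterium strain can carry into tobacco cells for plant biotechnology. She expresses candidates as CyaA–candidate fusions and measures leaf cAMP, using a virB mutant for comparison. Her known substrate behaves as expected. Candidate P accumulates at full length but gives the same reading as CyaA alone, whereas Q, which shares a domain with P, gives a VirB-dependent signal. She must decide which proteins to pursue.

She should test candidates with CyaA at each end in separate constructs, and hold P as inconclusive until P–CyaA has been assayed.

Question 1. Why do the blot and Q's success fail to settle the matter?

Answer. Accumulation shows only that P is made. Type IV substrates typically have C-terminal signals, but some nevertheless need the reporter at that end for efficient transfer. Proteins with the same domain may have opposite requirements, and repeating the original construct would reproduce any bias.

Question 2. How should she set up the missing test?

Answer. She should remove P's stop codon and join it in frame to cyaA, retaining the promoter and backbone. After verifying expression, she should compare both strains, including untreated leaves, CyaA alone and her known substrate.

Question 3. What may she conclude?

Answer. A repeatable, VirB-dependent rise above background from either fusion supports delivery, without locating the signal. Two expressed negatives with working controls mean "translocation not detected" at the times sampled. The effect is known from very few proteins, so only her paired constructs can show whether it applies here.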